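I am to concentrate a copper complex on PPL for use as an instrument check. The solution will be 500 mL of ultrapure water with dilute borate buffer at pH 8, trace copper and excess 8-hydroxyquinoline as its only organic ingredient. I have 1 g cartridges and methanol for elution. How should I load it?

I will keep what sticks and pour away the rest, which loses target whenever some of it is in a form that sticks poorly. This resembles river extraction at pH 8, where charged ligands carry metal through the cartridge. There, acidifying to pH 2 quadruples carbon retention and doubles copper yield despite some dissociation, although the copper gain is gone by mid-estuary.

That loss needs charged carriers, and I have none to speak of. Copper and 8-hydroxyquinoline form a neutral, hydrophobic complex at pH 8, just what this sorbent holds. With the ligand in excess and no natural organic matter, acid has nothing to rescue. I will condition with methanol and water, load slowly at the existing pH, and elute with methanol.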